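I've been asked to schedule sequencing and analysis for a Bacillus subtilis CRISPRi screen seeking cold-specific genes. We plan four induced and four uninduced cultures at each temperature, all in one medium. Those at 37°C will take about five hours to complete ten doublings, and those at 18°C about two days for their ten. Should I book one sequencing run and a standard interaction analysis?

With such different durations, I wonder whether I'm assuming a conversion between the arms. Any conversion that I impose wrongly will resurface in the effects I fit. When screens differ in generations, fold changes can scale nonlinearly, so dividing by generations may invent condition-specific hits. I would then need time to align strain doublings by cyclic LOESS and rebuild the counts.

That problem requires a gap in generations to bridge. Mine differ in hours, but both arms double ten times, so there is nothing to convert. I'll freeze the warm pellets, sequence all sixteen samples together, and test temperature by induction in DESeq2 on the ordinary counts.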